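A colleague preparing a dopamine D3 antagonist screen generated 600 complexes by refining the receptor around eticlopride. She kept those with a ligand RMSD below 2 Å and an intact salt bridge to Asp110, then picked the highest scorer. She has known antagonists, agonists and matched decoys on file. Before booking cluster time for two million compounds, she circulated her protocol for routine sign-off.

Review: Please undo both pose filters, because they may have removed your best model. Eticlopride will be absent during screening. A pocket formed around a reversed pose, or without the Asp110 contact, may suit other antagonists very well. Your near-native choice could meanwhile be so tailored to eticlopride's relatives that it loses to the unrefined structure.

Return to all 600 and retain about 25 by adding normalized docking and protein-quality scores with equal weights. Describe each with a per-residue interaction fingerprint. Group these by hierarchical clustering, starting at a Jaccard distance of 0.6, where distance is one minus the ratio of shared interactions to those found in either complex. Advance the top scorer from every group, including groups of one.

Next, dock your reference compounds into each candidate and the crystal. Choose on early recovery of the antagonist families you want, against decoys and separately against agonists, and verify with antagonists withheld from selection. Keep the crystal if it leads. Odd poses have not been shown to be usually better, but they deserve this test.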